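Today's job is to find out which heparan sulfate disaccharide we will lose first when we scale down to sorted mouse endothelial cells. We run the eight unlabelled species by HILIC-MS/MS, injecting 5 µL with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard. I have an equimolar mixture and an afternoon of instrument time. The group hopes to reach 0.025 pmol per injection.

My instinct says the trisulfated species, since it sheds sulfate. However, each injection carries about 0.17 pmol of internal standard, seven times our target, and that never falls. Its nearest relative, ΔUA,2S-GlcNAc,6S, could be buried in background from it and need something like ten times more material than the rest. That estimate is thinly supported and may not hold for our lot.

I will therefore start with solvent and replicate spike-only blanks, extracting all eight analytes' transitions. Then I will halve and double the spike. Any peak that follows those changes belongs to the internal standard, and I will cut the spike as far as precise integration allows.

Next come calibrants at 0.025, 0.05, 0.1 and 0.25 pmol, all with the chosen spike. I will fit the ratio of summed fragment area to internal standard area against amount. With s as that ratio's standard deviation in spiked blanks, detection starts near 3.3s/slope and quantification near 10s/slope, subject to confirmation with low replicates. If the blanks are clean, I will turn to sulfate loss and adducts.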